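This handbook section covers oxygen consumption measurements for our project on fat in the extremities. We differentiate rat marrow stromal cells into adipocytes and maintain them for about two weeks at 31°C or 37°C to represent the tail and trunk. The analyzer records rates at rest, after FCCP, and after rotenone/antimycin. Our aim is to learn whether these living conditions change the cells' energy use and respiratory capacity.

Measure every batch of both cultures at 31°C as well as 37°C. In cool-adapted mouse adipocytes, a 37°C run preserves the approximately 2.5-fold basal elevation but can obscure a raised maximum. That evidence is from a single laboratory, so use these steps to check our rat cells.

1. Prepare one plate per assay temperature with both cultures on it, so that culture history can be separated from immediate temperature effects.
2. Hold each plate at its run temperature without CO2 for about 90 minutes to let it equilibrate.
3. Try 1 µM FCCP first and titrate per condition, because an unsuitable dose understates the peak.
4. Correct each well for its rotenone/antimycin rate and DNA content, since background and cell number can differ between cultures.
5. Compare basal, maximal and spare (maximal minus basal) respiration within each run temperature, and test each culture-by-assay interaction. This reveals differences that warming removes.
6. Flag warmed cells whose basal rate approaches their maximum, as this suggests masking.
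7. Record capacity and reserve as undetermined if the 31°C run is missing, because matching peaks at 37°C cannot settle either.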